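A dish of cells that should be dark is glowing green. That can happen with a fluorescent reporter built to be destroyed unless a particular RNA shields it. Driven too hard, it shines without the RNA, probably because cells make it faster than they can clear it.

Vaccine researchers face a related difficulty. In mice given a strong adenoviral vector, a superior cancer antigen can look no better than its predecessor, possibly because each cell reached makes ample amounts of either. In both cases, high production may be erasing the contrast that the experiment exists to find.

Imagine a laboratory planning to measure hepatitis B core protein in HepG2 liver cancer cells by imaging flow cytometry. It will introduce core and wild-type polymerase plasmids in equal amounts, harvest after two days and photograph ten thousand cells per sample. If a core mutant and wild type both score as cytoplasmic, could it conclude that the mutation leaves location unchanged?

The matching scores would resemble the tied antigens, although the heavily produced protein is now a helper. In another liver line, Huh7, excess polymerase tends to hold core in the cytoplasm, perhaps by drawing it into packaging complexes. If HepG2 cells behave similarly, a nuclear mutant could be overlooked.

To find out, the laboratory should start with polymerase plasmid below one-fifth of the core plasmid's mass. It can pair 1,750 ng of core with 0, 60, 125 and 250 ng, topped up with empty vector. Wild type, which can itself be nuclear early or at low expression, needs the same doses, timing and antibody. The mutant should be called cytoplasmic only if it expresses comparably and stays there without added polymerase.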